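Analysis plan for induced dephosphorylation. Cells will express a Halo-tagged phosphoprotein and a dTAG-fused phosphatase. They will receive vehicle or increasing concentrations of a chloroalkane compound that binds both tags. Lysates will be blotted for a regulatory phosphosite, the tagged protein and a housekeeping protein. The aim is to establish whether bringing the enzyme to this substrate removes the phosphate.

Ordinarily, falling phospho-signal is read as dephosphorylation, but chloroalkane bridges can deplete a Halo fusion without detectably dephosphorylating it. We will therefore score abundance (whole target smear/loading control) separately from phosphorylation (phospho-signal/total target), in expression-matched lines carrying active enzyme, inactive enzyme or dTAG alone. Only a shift or reduced ratio requiring both compound and active enzyme will count. Fading across all lines means depletion. Without dephosphorylation, we will try bromoTAG and dTAG with non-covalent BDPIC before rejecting the phosphatase, since each target needs its own validated pairing.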